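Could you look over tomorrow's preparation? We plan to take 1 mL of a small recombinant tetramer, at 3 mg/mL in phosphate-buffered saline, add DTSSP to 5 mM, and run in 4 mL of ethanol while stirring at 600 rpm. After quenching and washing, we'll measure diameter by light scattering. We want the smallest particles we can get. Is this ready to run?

The usual worry is that amines in the buffer will consume the crosslinker, but phosphate-buffered saline has none. My concern is that your fixative is active while the structure is still being built. Pieces that would have touched and parted can then be tied together, so that fixing adds to growth.

This is probably what happens when ethanol crowds a small tetramer in the presence of DTSSP. The explanation is untested, but diameter does rise with dose, and you would mistake an enlarged batch for your minimum.

Leave DTSSP out until the particles have formed and been collected. Add the ethanol at 1 mL/min, pellet at 15,000 × g for 15 minutes, and sonicate into 1 mL of amine-free buffer. Only then add DTSSP to 5 mM, and stir for an hour at 4 °C. Quench with 30 mM Tris, pH 7.4, for 15 minutes, pellet at 20,000 × g for 30 minutes in the cold, and sonicate into buffer for sizing.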